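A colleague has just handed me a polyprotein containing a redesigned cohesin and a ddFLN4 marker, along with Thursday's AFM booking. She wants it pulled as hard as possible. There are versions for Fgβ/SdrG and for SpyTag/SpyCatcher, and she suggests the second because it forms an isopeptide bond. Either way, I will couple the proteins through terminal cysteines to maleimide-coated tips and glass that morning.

I will give the main session to Fgβ/SdrG. Because it releases, the tip anchors get stretched again and again, which promotes the ring hydrolysis that strengthens maleimide adducts. The isopeptide bond would commit that morning's weaker, closed-ring anchors to a single pull to destruction, so I would expect it to top out below the roughly 2 nN available reversibly.

This account is likely rather than proven. I will save some time for the SpyTag version and compare the upper ends of the two detachment distributions at equal loading rates.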